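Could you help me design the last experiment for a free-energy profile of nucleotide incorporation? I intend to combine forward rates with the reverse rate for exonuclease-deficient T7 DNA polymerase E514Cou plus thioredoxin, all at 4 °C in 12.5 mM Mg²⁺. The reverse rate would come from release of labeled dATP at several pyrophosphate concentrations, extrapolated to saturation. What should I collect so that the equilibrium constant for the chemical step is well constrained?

Your equilibrium constant will inherit any error in that extrapolation, so extend the titration to 12 mM pyrophosphate (PPi). Apparent binding is weak, and stopping at the Mg-PPi solubility limit, around 5 mM, leaves the plateau uncertain. With this enzyme, reactions initiated by magnesium continue along the same hyperbola from 1 to 12 mM. Delayed precipitation is the likely reason.

Add PPi to the labeled enzyme–DNA complex without metal. Initiate with Mg²⁺ to 12.5 mM plus 20 µM unlabeled dATP, quench in 0.3 M EDTA, separate by thin-layer chromatography and fit single exponentials.

Before modeling, run 12 mM PPi with 5–10 mM extra Mg²⁺ at equal ionic strength. A smooth curve cannot exclude metal depletion, which would distort your profile. Time the onset of turbidity in both mixes without enzyme at 4 °C, and keep only samples quenched earlier.

If extra magnesium changes the rate, retitrate at constant free Mg²⁺. Otherwise, carry the rates into your model without a metal-occupancy correction, and describe the hyperbola's constants as apparent.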